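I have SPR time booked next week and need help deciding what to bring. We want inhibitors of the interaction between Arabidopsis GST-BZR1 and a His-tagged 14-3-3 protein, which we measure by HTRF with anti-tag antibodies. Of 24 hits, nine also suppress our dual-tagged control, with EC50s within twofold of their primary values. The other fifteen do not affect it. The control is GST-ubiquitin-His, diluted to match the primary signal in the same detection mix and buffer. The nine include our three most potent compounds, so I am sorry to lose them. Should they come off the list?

They should come off. The deciding question is what sits between the two tags. Had you built the control from BZR1, the 14-3-3 protein or a close relative of either, a true ligand might have lowered its signal, and you would have needed a tag-only comparison before rejecting anything. Ubiquitin is unrelated to both partners. Your nine compounds therefore work about equally well with neither partner present, which is ordinary evidence of an artefact, however potent they are.

Here is how I would prepare for next week.

First, verify the curves. Express each well as R = 10,000 × (665 nm emission / 620 nm emission), and convert it to percent inhibition with 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Take the reference values from the same assay and plate.

Second, plot donor emission against concentration for every hit. Strong losses or gains at 620 nm suggest that a compound absorbs light, quenches or fluoresces. Flag any of the fifteen that behave this way.

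Third, exclude the nine. They may disturb antibody recognition, the optics or proteins in general, and you do not need to establish which.

Fourth, bring the remaining compounds to SPR, after checking that they dissolve in the running buffer. Use BZR1 with its GST removed, and put the 14-3-3 protein on a separate surface, because nothing so far shows which side a hit binds. Run a concentration series against a reference surface with solvent correction. Be wary of responses far above the expected maximum, which often indicate aggregation.

Fifth, ask whether the binders separate the native proteins. Immunoprecipitate BZR1 from treated and vehicle-treated plant material, and normalise the accompanying 14-3-3 signal to the BZR1 recovered.

Finally, measure BZR1-dependent transcription in treated cells or seedlings, since binding to a purified protein does not guarantee activity in living tissue.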